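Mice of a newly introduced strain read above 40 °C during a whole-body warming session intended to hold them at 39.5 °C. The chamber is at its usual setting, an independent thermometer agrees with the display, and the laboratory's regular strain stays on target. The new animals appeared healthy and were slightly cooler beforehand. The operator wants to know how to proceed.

Scoring these mice as having received the standard treatment would mistake a larger heat dose for a different response to fever. Lower the heat now, and remove and cool any mouse that is distressed or reaches 40.5 °C. Trimming one degree may be insufficient next time, because strains can need settings about 5 °C apart, and cooler resting animals can still overshoot. Restart with a few monitored mice near 33.5 °C, increasing by 0.5–1 °C only after they stabilize below target. Few strains are characterized, so confirm that each animal holds 39–40 °C throughout.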